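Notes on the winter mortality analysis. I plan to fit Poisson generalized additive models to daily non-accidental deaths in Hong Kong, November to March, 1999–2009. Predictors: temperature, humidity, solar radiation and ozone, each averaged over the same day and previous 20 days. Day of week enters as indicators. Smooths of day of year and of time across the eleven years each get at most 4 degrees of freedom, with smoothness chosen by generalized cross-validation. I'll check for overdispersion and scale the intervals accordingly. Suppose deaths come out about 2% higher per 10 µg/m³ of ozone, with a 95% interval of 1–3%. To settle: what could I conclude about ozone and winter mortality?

Let's start with what this method was built for: sharp, day-to-day pollution changes, with slower mortality swings removed by a flexible time smooth, often around seven degrees of freedom per year. It relies on exposure varying faster than the unmeasured confounders, and on nearly independent residuals. Our 21-day average removes most of that fast variation. Meanwhile, four degrees of freedom across eleven years, plus one shared seasonal curve, cannot follow any particular winter. Cross-validation cannot exceed that cap.

So what else moves over weeks? Influenza does, with different timing and severity each year, and so do the monsoon patterns that bring Hong Kong particles along with ozone. If adjusted ozone averages vary by roughly 5–10 µg/m³, our signal is a 1–2% change in deaths. Influenza can move deaths by roughly 5–10% for weeks, so even modest alignment with ozone could create or hide the whole effect. Averaged weather terms may also miss sharp cold spells.

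Next we look at the interval. Scaling for overdispersion corrects the daily variance but still treats days as independent. Those unmodelled waves leave correlated residuals, which matter greatly with such a smooth predictor. As a rough illustration, a residual correlation of 0.2 that fades over a week or two could nearly double the standard error, taking our interval to about 0–4%.

We could therefore conclude only that three-week ozone averages are positively associated with winter deaths in this model, probably with overstated precision. We could not attribute that 2% to ozone. We should refit with a separate seasonal curve for each winter, influenza activity, particles and NO₂, and distributed lags for ozone and temperature. Then we should check residual autocorrelation, use intervals that allow for it, and test future ozone as a negative control. Only those results can tell us whether an ozone effect survives.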